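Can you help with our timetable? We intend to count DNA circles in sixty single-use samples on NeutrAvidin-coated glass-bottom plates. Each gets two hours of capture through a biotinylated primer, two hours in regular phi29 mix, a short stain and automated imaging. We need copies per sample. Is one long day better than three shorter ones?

Both schedules commit every sample before you know that one molecule makes one spot on this surface. When signals smear, faint ones drop out and uneven ones are tallied repeatedly, however the work is batched.

Regular mix produces such smears on streptavidin slides. Your coating is a close relative, so I suspect you would report too few copies, with nothing left to rerun.

Reserve a first day for a pilot. On streptavidin glass, amplifying in 15% PEG 4000 gives roughly one round, bright spot per captured circle, and compaction oligonucleotides are a poor replacement. Since your plates may have another optimum, try a circle standard with 0, 10, 15 and 20% PEG, judging count, brightness and roundness. Check that spots approach captured circles, measured by digital PCR as input minus unbound. Then run the samples over three days in the winning mix, with that standard on every plate.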